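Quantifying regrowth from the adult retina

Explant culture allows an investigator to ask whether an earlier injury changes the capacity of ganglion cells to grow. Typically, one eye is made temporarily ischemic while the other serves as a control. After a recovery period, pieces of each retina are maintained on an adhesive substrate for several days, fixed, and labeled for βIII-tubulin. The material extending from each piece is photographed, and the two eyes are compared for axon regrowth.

A specialist notices at once that the injury is ischemic. Ischemia increases the migration of Müller cells and astrocytes onto the substrate, and some of these glia express βIII-tubulin. Total labeled area can thus favor the injured eye even when axon growth is unchanged.

The essential safeguard is to identify glia with GFAP and count axons separately. Explants of equal size are stained for βIII-tubulin, GFAP, and nuclei, then imaged around their whole circumference. An observer unaware of condition draws a line 200 µm from the edge and counts the thin, continuous fibers crossing it that are tubulin-positive and GFAP-negative.

Neither distance nor appearance replaces the GFAP test. Many glia are broad and star-shaped, with tubulin mainly around the nucleus, but others extend long processes from the explant with no nucleus in view. Where the labels overlap, confocal sections distinguish an axon from the glial process beneath it. Simply subtracting GFAP-positive pixels would remove such axons, especially in ischemic cultures.

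Glial migration is reported as GFAP-positive area outside the explant divided by explant area. Double-positive cells receive their own count, although coexpression does not show that they have become neurons. Because outgrowth is highly variable, about five to eight attached explants are averaged per retina before eyes are compared within animals.

An existing area result can be checked by sorting the signal into axonal, glial, and ambiguous components. A convincing axonal difference survives both inclusion and exclusion of the ambiguous component and agrees with crossing counts. Without restaining, counts of traceable fibers remain provisional, and increased area must be described as reflecting axons, glia, or both.

The size of the bias is not well established and should be estimated from the images at hand. Area remains usable when co-staining shows negligible glial signal in all groups. Real regrowth may accompany migration, but growth in culture does not establish regeneration in vivo.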